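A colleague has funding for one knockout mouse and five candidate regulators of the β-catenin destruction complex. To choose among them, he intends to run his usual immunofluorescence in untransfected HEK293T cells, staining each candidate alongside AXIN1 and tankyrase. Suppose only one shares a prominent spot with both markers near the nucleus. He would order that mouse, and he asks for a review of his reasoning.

He should co-stain for E1B-55k and test the overlap after its knockdown before ordering. HEK293T inherits this adenoviral protein from HEK293, where it gathers endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. HEK293T has the bodies too, so sharing that spot is weak evidence of belonging to a native destruction complex. Staining varies between laboratories, and he should score overlap with E1B-55k in about 100 of his own cells.

For the knockdown, he should transfect 40 nM E1B-55k or control siRNA, change the medium at 24 hours, and fix at 72 hours, confirming depletion by immunoblot. Going by HEK293, he should expect about three quarters of the spherical bodies to vanish.

That outcome would not disqualify his candidate, since E1B-55k may be enlarging a real assembly at the centrosome. It would mean that the ranking needs evidence from other cells. He should stain all five candidates in a line without E1B-55k, such as U2OS, and reserve the mouse for one whose overlap with AXIN1 holds there.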